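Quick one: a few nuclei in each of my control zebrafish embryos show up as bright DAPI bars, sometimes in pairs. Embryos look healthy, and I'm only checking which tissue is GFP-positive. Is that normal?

Yes, that's normal. They are almost certainly dividing cells, whose condensed chromosomes look brighter with DAPI. A single bar is a metaphase plate seen edge on, and a pair is the two chromosome sets separating in anaphase. Growing embryos should have some, so carry on scoring your GFP. Set the DAPI exposure for the ordinary nuclei so the tissues are easy to recognise, even if the bars saturate.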